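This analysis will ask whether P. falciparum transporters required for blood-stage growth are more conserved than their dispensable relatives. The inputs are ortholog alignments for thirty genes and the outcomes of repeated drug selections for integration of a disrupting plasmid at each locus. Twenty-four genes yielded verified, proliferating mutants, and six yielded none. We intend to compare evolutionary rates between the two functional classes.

The six unrecovered genes will be classed as undetermined and excluded from both groups. Persistent construct or locus problems may defeat around a sixth of dispensable targets, or about five here, so an "essential" group defined by failure could consist mainly of dispensable genes. Because that rate is tentative, we will check it using known dispensable controls.

A gene will enter the essential group only when verified conditional inactivation stops proliferation. A verified, growing knockout will place it in the dispensable group. If too few essential genes are confirmed, we will defer the conservation comparison.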